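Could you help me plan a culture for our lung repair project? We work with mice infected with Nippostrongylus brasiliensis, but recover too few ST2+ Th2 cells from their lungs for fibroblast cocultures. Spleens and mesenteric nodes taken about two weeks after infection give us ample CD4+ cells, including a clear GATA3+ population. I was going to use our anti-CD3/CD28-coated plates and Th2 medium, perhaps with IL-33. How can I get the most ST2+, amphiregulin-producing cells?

The most important change is to drop anti-CD3/CD28. Helminth-primed Th2 cells acquire ST2 and tissue features in IL-2 plus IL-33 alone. Stimulating them again with the antibodies leaves a smaller fraction and a smaller total of ST2+ cells, even if you include IL-33. This is established only for Heligmosomoides polygyrus, so treat your first run as a pilot.

1. Isolate total CD4+ cells from the spleens and nodes. Do not select for ST2, because many initially negative Th2 cells will gain it.
2. Suspend them at 0.5 million/mL in RPMI 1640 with 10% FBS, 2 mM glutamine and 100 U/mL penicillin/streptomycin. Retain the normal arginine, about 1.1 mM, and avoid rapamycin and polyamine synthesis inhibitors.
3. Dispense 1.2 mL per well into uncoated 12-well plates.
4. On day 0, add 100 U/mL human IL-2 and 25 ng/mL mouse IL-33. You do not need IL-4 or anti-IFN-γ. Leave out worm antigen too, since it favors ST2-negative cells.
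5. If you need more cells, add IL-25 and TSLP together at 25 ng/mL each. Either alone brings no gain, and the product of the combination is less well studied.
6. Set up comparison wells with IL-2 alone and with anti-CD3/CD28, with and without IL-33.
7. Harvest on day 5 and choose the condition giving the largest absolute number of GATA3+ST2+FOXP3− cells. If the method carries over, roughly half of the IL-4-expressing cells should bear ST2.
8. Measure amphiregulin in the supernatant. Staining after PMA/ionomycin discriminates less well, because IL-2-only cells can stain positive despite secreting almost nothing in culture. Look also for increased CCR8 and a KLRG1+ subset.
9. Enrich the ST2+ Th2 cells before coculture, since the wells remain mixed.

Compare the product with your scarce lung cells where possible. The cultured cells resemble tissue Th2 cells, but have not been shown to establish residence.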